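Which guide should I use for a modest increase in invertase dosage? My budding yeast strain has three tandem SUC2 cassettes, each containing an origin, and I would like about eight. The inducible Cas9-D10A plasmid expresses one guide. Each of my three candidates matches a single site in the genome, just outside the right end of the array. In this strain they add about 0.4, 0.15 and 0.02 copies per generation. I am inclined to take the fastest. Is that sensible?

Yes, take the fastest one.

The reason to choose a gentler guide arises when an array is nicked on both flanks. Two strong nicks can then be less than additive or fail, so one pairs a strong nick with a moderate or weak one. Your plasmid expresses one guide, and its target occurs once. There is no second nick to interact with it. You also measured the rates at the actual locus, so your ranking applies directly, and one nick may well suffice for your goal.

1. Measure starting copy number by qPCR against a single-copy reference gene.

2. Estimate the induction time. Five extra copies at 0.4 per generation will take roughly 12 to 13 generations. Treat that as a guide to sampling, since the rate may not stay constant.

3. Induce at least three independent cultures, alongside no-guide controls. Allow up to about three days, diluting as needed and recording density at the beginning and end of every passage.

4. Calculate log2(final density / initial density) for each passage, and add those values to obtain total generations.

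5. Sample for qPCR at each passage. The expansion rate is (final copies − initial copies) / generations. Compare it with the control to check that the gain depends on the guide.

6. When the mean approaches eight, stop induction and plate for single colonies on noninducing medium. Measure several clones individually, because a culture average hides variation between cells.

7. Confirm promising clones with long reads spanning the array and its flanks. A qPCR result counts copies but cannot show that they are in tandem.

8. Assay invertase activity and growth, and choose your final clone on those results. Output can peak at an intermediate dosage, so include a few clones on either side of eight copies.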